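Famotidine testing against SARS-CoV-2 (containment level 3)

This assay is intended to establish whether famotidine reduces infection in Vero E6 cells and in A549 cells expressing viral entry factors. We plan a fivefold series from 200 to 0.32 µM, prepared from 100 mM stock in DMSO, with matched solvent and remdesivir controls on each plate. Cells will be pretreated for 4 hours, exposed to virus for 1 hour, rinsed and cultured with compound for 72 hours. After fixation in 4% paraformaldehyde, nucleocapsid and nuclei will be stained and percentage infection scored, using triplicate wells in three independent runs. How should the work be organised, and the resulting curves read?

The main interpretive question is whether three days of drug exposure could lower infection by harming the cells. That would require appreciable loss of cell number or function. Famotidine is a polar compound with low cytotoxicity, so substantial harm is unlikely even at 200 µM, and the top dose contributes only 0.2% DMSO, which is matched in the controls. Scoring percentage infection also allows for modest differences in cell number, while the nuclear counts would expose a large loss.

Virus can itself detach cells by 72 hours, particularly Vero E6. This would distort the percentages if control monolayers were largely destroyed, but the same counts and the remdesivir wells will show whether a usable assay window remains.

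The plan can proceed as written. Test 200, 40, 8, 1.6 and 0.32 µM at constant DMSO, with uninfected wells to set the staining threshold and reference cell count. Keep live-virus steps at containment level 3 until the facility's validated fixation is complete. Normalise infection to each plate's solvent control, analyse the two lines separately, and plot nuclear counts alongside, treating the three runs as the replicates.

A dose-dependent fall in infection with preserved nuclei indicates antiviral activity, whereas a fall accompanied by cell loss should not be counted as such. Fit an EC50 only if the curve supports one. A flat curve with working remdesivir means no detectable activity up to 200 µM in that line. Inhibition confined to the highest doses would lie far above usual plasma concentrations, which are roughly 1 µM or less.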